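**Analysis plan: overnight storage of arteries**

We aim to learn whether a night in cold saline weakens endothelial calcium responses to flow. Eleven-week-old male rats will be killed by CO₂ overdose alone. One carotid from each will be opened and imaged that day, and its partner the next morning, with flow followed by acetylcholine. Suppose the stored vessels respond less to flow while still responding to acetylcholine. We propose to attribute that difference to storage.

A lost flow response alongside a preserved acetylcholine response also arises in carotids from rats euthanised with Pentoject. These animals receive only CO₂, which leaves flow signalling normal and exposes the artery to neither pentobarbital nor the product's other ingredients. The proposed interpretation therefore stands.

For each rat, we will subtract the fresh artery's percentage of flow-responsive cells from the stored artery's. We will report the mean difference with its 95% confidence interval, apply a paired t-test and interpret a clear reduction as an effect of storage.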